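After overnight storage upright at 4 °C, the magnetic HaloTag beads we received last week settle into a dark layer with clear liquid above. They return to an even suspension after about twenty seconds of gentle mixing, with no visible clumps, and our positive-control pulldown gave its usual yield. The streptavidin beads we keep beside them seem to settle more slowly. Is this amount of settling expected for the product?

Yes, that is normal. Magnetic beads are much denser than their storage buffer and settle into a dark layer on standing. Easy resuspension, no clumps and your usual pulldown yield all say that these are fine to use.

The streptavidin beads are probably just smaller. Many are only 1 to 3 µm across, whereas magnetic HaloTag beads are typically tens of microns, so they sink much faster.

The main practical consequence is uneven dispensing:

- Mix just before pipetting, and again every few samples, so that each gets the same amount.
- Use wide-bore tips if the slurry is awkward to pipette.
- Keep the beads suspended during binding with a rotator or shaker.

Carry on storing them upright at 4 °C, without letting them freeze or dry out.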